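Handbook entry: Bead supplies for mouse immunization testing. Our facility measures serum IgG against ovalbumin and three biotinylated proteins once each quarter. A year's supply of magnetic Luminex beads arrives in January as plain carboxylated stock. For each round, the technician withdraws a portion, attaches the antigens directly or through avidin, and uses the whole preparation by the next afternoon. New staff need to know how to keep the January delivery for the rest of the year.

Each reading arises when serum antibody binds antigen on a bead and a fluorescent secondary antibody reports it. The signal therefore depends on the condition of the attached protein. Over weeks at 4°C, less stable proteins, particularly biotinylated ones, can shift readings either way, which is why coupled batches meant to last are frozen at −80°C in single-use portions. Our stock carries no protein while it waits, so ordinary refrigeration is correct.

1. Put the delivery in the refrigerator as the manufacturer directs, because those instructions were written for uncoupled beads. Do not freeze it.
2. Keep the vials in their box, because light bleaches the dyes that identify each region.
3. Check the expiry date and resuspend the stock before withdrawing any, because settled beads give uneven portions.
4. Hold each new preparation overnight at 4°C in the dark, because a day is well within its normal working life.
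5. Include control serum on each plate, because separate couplings can differ even when all are fresh.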